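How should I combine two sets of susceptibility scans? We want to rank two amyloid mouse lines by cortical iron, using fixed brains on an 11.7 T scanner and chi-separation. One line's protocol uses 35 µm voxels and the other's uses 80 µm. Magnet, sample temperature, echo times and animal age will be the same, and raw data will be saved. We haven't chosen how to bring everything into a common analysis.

Best answer: People usually worry first about differences between scanners, but you have one magnet throughout.

What does differ is how finely each group is sampled relative to the structures inside it. Separation methods infer two opposing contributions from the signal in each voxel. If small sources are resolved in one dataset and smeared out in another, the inferred balance can differ without any difference in composition.

Most plaques are less than 70 µm wide, so your two protocols will capture them quite differently. With DECOMPOSE-QSM at 9.4 T, fixed amyloid cortex reads more paramagnetic and less diamagnetic at 90 µm than at 30 µm, instead of losing some of each. This probably reflects diluted plaques and inadequately sampled fields. Your algorithm and field strength are different, so the direction needs checking, but I'd suspect that the 80 µm line could be wrongly ranked as richer in iron.

The simplest course is to acquire both lines at 35 µm. Failing that, match them before reconstruction. Crop the finer k-space to about 50, 65 and 80 µm at an unchanged field of view, then repeat unwrapping, background removal, relaxation fitting and separation for each. Specify kernels in millimetres so that they don't grow with the voxels. Resampling finished maps into an atlas won't reproduce this.

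In a fixed cortical region, with vessels excluded, plot net susceptibility and both components against voxel size. This should reveal whether your method shares the bias, and how strongly. Rank the lines using only the 80 µm reconstructions.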